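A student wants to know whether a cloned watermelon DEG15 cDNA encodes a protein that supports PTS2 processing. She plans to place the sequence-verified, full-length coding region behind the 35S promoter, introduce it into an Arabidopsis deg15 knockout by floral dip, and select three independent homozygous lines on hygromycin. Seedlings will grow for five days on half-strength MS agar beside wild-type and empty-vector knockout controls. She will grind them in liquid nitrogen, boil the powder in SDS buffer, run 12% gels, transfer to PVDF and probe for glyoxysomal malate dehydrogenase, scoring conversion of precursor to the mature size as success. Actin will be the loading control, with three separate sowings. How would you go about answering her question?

For this test to work, the watermelon protein must reach Arabidopsis peroxisomes and meet a substrate it can cleave. Both are reasonable expectations, since peroxisomal targeting and the cleavage region of PTS2 presequences are well conserved among flowering plants. Her full-length, untagged construct leaves the C-terminal targeting signal exposed, and a plant host is likely to provide the conditions needed for assembly and activity.

The readout also suits the material. Five-day-old seedlings contain abundant glyoxysomal malate dehydrogenase, and the knockout imports the precursor but leaves it uncut. Processing removes roughly 4 kDa, which a 12% gel should resolve. An antibody that also recognises mitochondrial or cytosolic isoforms could give a misleading band near the mature size, but the empty-vector knockout would reveal that directly. Cleavage after extraction is unlikely when frozen powder goes straight into SDS buffer and is boiled.

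The 35S promoter is active in seedlings, and three independent lines offer reasonable protection against a poorly expressed insertion. Silencing would leave a wholly negative result inconclusive, but could not create a rescue. Overexpression might let an inefficient enzyme restore processing, which would matter for a comparison of catalytic efficiency, but she asks only whether it supports processing at all. Nonspecific degradation would be unlikely to give a discrete product matching the wild-type band. The experiment does not strictly prove that the watermelon protein makes the cut itself, but her question does not require that either.

I would go ahead as planned. A shift from precursor to mature-sized protein in independent lines, with the precursor persisting in the empty-vector knockout, would be good evidence that the cDNA encodes a protein supporting PTS2 processing in Arabidopsis. Partial conversion would count too, provided it clearly exceeds that control. I am fairly confident that the design answers her question and that the risk of a misleading positive result is low.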